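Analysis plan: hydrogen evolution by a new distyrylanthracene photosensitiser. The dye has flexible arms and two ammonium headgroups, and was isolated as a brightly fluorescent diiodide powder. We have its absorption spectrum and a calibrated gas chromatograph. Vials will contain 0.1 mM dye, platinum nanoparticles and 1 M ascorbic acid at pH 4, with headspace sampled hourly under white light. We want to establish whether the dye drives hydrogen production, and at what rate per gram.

Hydrogen rates from such dyes depend on aggregation, which stops molecular motion from wasting the excitation. Molar ascorbate can dissolve even an iodide salt, probably by replacing its counterion, so high ionic strength will not be accepted as evidence of assembly.

We will first titrate sodium iodide into dye in the actual donor solution, find where fluorescence quantum yield rises and levels off, and confirm particles by microscopy. Rates will be measured at that concentration, with 25 mM as the starting guess. Charge-diffuse iodide pairs with the headgroups and still permits platinum catalysis.

All suspensions will be formed quickly at one temperature. Annealing can cost roughly tenfold in activity, although that estimate rests on one dye family, so we will check it in a separate set of vials.

The primary comparison will be hydrogen per gram with iodide against matched vials receiving water. We will also filter a reacted suspension and retest both fractions. Activity will be attributed to aggregates only if it requires assembly and stays with the solid.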